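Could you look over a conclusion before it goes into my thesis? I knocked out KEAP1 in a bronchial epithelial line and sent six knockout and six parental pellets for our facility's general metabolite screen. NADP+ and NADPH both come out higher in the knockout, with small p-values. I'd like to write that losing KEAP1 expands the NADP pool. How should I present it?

NADP+ and NADPH decay and interconvert during routine processing, and losses can differ by genotype. Even two significant peaks could therefore point the wrong way, though how frequently is unclear. Before writing, check whether nicotinamide riboside and pentose phosphate intermediates fit an increase. Then, either way, grow five new cultures per genotype. Extract on ice for three minutes in cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid, neutralize with ammonium bicarbonate, and run freshly calibrated targeted LC-MS that day. Verify comparable spike recovery between genotypes, then present both forms and their molar sum per protein.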